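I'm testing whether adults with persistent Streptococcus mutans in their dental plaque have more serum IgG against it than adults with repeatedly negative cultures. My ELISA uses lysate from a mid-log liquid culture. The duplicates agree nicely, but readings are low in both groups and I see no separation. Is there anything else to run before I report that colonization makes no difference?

Run the sera against biofilm lysate too. Plaque bacteria live in biofilms, so liquid cultures may underrepresent the antigens your carriers encountered and mask a real difference. Confirm with crystal violet that your strain forms a strong biofilm, then harvest washed, adherent cells and parallel mid-log cells. Lyse them identically, coat each at 2 µg/mL, and titrate every serum and negative control on both. Compare the groups on each coating before accepting the null. The idea rests on limited pneumococcal evidence, so let this comparison show whether it applies to your species.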